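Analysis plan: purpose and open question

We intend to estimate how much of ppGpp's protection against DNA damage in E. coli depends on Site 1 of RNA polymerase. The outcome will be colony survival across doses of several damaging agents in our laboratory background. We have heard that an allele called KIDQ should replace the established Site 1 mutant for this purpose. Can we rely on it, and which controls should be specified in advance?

Using only the established allele (β′ R362A R417A K615A with ω residues 2–5 removed) would lead us to underestimate the site. Its survival defect is comparatively small, whereas KIDQ approaches that of ppGpp-null cells.

KIDQ is a dependable choice. Its sensitivity arises mainly because the elongating enzyme no longer appreciably binds or responds to ppGpp. It is more sensitive than the established allele to ultraviolet light, 4-nitroquinoline 1-oxide and phleomycin, and it is sensitive to nitrofurazone too. Its slightly quicker elongation might contribute to the difference, though it does not further sensitize cells already without ppGpp. The following steps will establish whether it performs equally well in our background and with any additional agent.

1. We will construct β′ K615A I619A D622A Q623A, retain full-length ω and confirm the genotype by sequencing.
2. Every experiment will include wild type, KIDQ, a relA spoT deletion and KIDQ combined with that deletion.
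3. We will choose doses that leave countable colonies and analyze log survival relative to each culture's untreated count. Empty plates will not be taken as evidence that two strains are equal.
4. The first contrast will be KIDQ against the null. We expect them to be close, with KIDQ surviving slightly better at low ultraviolet doses.
5. The second will be the combined mutant against the null. Extra sensitivity would indicate an effect beyond loss of ppGpp signaling.
6. Any weak phenotype will trigger a comparison of binding or ppGpp-induced pausing with wild type before interpretation. Binding will be measured by spotting 0.1 µM radiolabeled ppGpp with 0.1–12.5 µM elongation complex onto nitrocellulose. That range is subsaturating and higher concentrations precipitate, so we will follow a negative result with pausing.

Amino acid starvation will not serve as validation, since that response depends on Site 2. We will adopt KIDQ and attribute most of the protection to Site 1 for each agent where it approaches the null and adds nothing to it.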